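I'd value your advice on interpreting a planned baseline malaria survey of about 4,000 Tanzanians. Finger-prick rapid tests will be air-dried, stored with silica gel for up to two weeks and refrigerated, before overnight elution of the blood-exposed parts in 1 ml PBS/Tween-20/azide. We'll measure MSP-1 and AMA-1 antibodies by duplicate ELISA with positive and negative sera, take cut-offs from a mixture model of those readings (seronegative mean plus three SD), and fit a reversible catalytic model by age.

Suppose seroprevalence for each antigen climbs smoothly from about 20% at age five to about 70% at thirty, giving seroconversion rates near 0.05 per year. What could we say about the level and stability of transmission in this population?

If I imagine this survey giving the wrong answer despite good ELISA controls, I look first at elution, because the control sera never pass through a rapid test. A cassette holds only a few microlitres of blood and might release less antibody than a filter-paper spot. But IgG keeps well when dry and cool, and a few microlitres in 1 ml gives a serum dilution of roughly one in several hundred, which suits these assays. The cut-off also comes from the same eluates, so a general reduction in recovery moves it along with the readings. Losses would have to be severe or erratic enough to merge many positives into the negative peak. With 70% of thirty-year-olds positive for each antigen, I think that unlikely. Missing some weak responders would lower the rate slightly without changing its interpretation.

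The other step my controls can't see is the model's assumption of constant exposure. A conversion rate of 0.05 with reversion of roughly 0.01 per year predicts about 22% at five and 70% at thirty, so one rate fits both ages well. A large, sustained fall some years ago should leave children too seronegative relative to adults, producing a kink that 4,000 people ought to reveal. A gradual or very recent decline could hide, because antibodies persist and the fitted reversion rate absorbs some change.

I would read this as established, low-to-moderate endemic transmission, with about 5% of seronegative people converting each year. That is well short of intense transmission, where most children would be positive by five, although it isn't a count of infections. The curves are consistent with broadly stable exposure over recent decades, with no sign of a major step change, and I see no reason to discount them because the blood came from rapid tests.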